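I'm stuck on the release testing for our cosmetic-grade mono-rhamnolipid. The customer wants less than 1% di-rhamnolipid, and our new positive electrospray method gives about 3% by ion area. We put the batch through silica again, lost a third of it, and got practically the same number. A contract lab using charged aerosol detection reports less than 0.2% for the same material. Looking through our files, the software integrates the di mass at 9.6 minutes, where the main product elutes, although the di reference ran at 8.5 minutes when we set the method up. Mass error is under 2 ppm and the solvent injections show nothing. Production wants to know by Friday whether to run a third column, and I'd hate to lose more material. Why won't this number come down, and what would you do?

Don't run a third column. Your method is almost certainly counting di-rhamnolipid ions formed from the main product in the electrospray source. Real di elutes at 8.5 minutes, while your signal follows the mono at 9.6. The likely mechanism is that rhamnose released during ionisation attaches to intact mono molecules. That gives the exact di mass and clean blanks, and no purification will remove it. The charged aerosol result is much more credible.

Before Friday, I'd do the following:

- Reinject the di reference to confirm it still elutes at 8.5 minutes, then examine that window in your existing batch files.
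- Run the batch unspiked and spiked with 0.5% and 1% di by weight. A separate peak with good recovery shows you would detect a failing batch, and rules out the matrix shifting di to 9.6 minutes.
- Inject a pure mono standard at a similar concentration. The same di signal at 9.6 minutes shows that your source makes it.
- Dilute the batch tenfold. A falling ratio at 9.6 minutes further supports the artefact, although a steady one doesn't exclude it.
- Ask the contract lab to confirm that its method resolves the di reference and quantifies below 1%.

Then restrict integration to the reference retention time, about 0.2 minutes either side, and quantify against a di calibration curve, because ion area percent isn't weight percent. Include any other di congeners the specification covers.

Document the original result and method correction through your quality system. If revalidation can't be finished in time, seek quality and customer approval to release on the charged aerosol result.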